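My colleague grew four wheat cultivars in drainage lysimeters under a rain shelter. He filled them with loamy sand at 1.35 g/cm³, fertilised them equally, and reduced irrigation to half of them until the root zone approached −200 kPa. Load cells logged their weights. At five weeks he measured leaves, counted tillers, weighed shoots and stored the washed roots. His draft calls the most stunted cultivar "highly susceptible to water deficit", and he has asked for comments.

Stunting like this arises by two routes, because drying makes water harder to extract and soil harder to penetrate. At this modest density, loamy sand can strengthen from roughly 0.3 to 1 MPa over his drying range. Fully watered wheat facing 0.75 MPa can be expected to lose a quarter to a half of its tillers and some 10–20% of its leaf length. His lysimeters may therefore have sorted cultivars mainly by their response to impeded roots.

I would request four additions.

First, he should measure resistance in wet and dry soil with a 2 mm penetrometer bearing a 30° cone. Curves relating resistance and matric potential to water content will let the load cells track both stresses, including their earlier onset under bigger plants.

Second, he should measure the stored roots. Impedance thickens them, often by a tenth or a fifth, while water deficit alone generally does not. Nitrate supply must be comparable, because it also raises diameter.

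Third, he should regress final daily transpiration on shoot dry mass and root length density, then add irrigation treatment. A modest improvement would suggest that soil supply was a secondary limit on uptake. It cannot settle the matter, as plant size already reflects treatment.

Fourth, and most informative, he should raise these cultivars in sand columns standing in nutrient solution, with the surface 30 cm above the water table. About 17 kg on a 14 cm disc produces roughly 0.75 MPa, against 0.2 MPa under foam dummies. Biomass may differ tenfold between systems, so he should compare stressed-to-control ratios and rankings. Agreement would favour impedance.

This reasoning has only indirect support, mainly from leaf length in young plants, and water could dominate if roots were sparse. For now, the draft should say that the cultivar is sensitive to moderate soil drying, quite possibly through hardening, and that susceptibility to water deficit remains unshown.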